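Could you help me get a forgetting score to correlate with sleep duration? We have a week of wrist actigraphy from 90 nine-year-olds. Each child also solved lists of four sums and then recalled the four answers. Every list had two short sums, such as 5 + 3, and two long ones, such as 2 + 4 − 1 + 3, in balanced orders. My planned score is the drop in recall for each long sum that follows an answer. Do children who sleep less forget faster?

Children remember a long sum's answer less well, although its retention only begins once it is computed. In your lists, answers followed by more long sums tend to come from short sums, so your score would understate forgetting and mix it with that cost.

Fit logit(recall) = child intercept + categorical position + b × own sum long + d × later long sums. Add sleep and its interactions with both length terms. The interaction with later long sums addresses your question. Treat it as provisional, because separating out preceding sums too requires varying the number of long sums per list.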